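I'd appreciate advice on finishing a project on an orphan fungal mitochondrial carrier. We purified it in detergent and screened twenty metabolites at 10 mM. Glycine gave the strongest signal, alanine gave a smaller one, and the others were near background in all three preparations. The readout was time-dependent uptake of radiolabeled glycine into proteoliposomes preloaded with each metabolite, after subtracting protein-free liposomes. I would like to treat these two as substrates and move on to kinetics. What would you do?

Go ahead with kinetics, treating glycine as a substrate and alanine as an exchange partner. This pair calls for suspicion when the evidence is a small rise in melting temperature. At 10 mM, either can nonspecifically stabilize a detergent-purified carrier by about 0.5–1°C, and carriers with unrelated substrates are then needed for comparison. Your screen measured movement across a membrane. No melting temperature enters your conclusion, so you can follow the ordinary procedure.

1. Prepare proteoliposomes with a fixed internal glycine concentration, keeping the lipid, pH and temperature used in the screen. Remove external substrate by gel filtration just before the assay.

2. Add labeled glycine and collect a short time course. Stop each sample by your established method, remove external label and count what remains inside. Choose a sampling window in which uptake is linear.

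3. Measure initial rates at about eight external concentrations, aiming to span one fifth to five times the apparent Km from a pilot run. Check linearity at both ends of that range.

4. Subtract the matching protein-free background at each concentration. Convert counts to moles using the specific activity, then divide by time and by the amount of incorporated protein.

5. Fit v = Vmax × [S] / (Km + [S]) by nonlinear regression, where [S] is the external concentration. Inspect the residuals, and extend the range if the rates do not approach a plateau.

6. Repeat with labeled alanine outside and the same internal glycine concentration. This measures alanine uptake directly and makes the two sets of constants comparable.

7. Fit each independent preparation separately, and report the mean and spread of the apparent Km and Vmax.

State the internal substrate and its concentration in your methods, because exchange constants can depend on both. Also note that Vmax per milligram depends on how much of the reconstituted protein is active.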